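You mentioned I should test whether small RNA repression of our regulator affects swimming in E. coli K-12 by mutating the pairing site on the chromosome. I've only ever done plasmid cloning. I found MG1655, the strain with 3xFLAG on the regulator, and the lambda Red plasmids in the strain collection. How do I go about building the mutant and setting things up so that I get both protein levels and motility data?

Build the same scarless mutation in the 3xFLAG strain for protein and in untagged MG1655 for swimming, in parallel. First check that they share a background and swim alike, since K-12 stocks vary in motility. Even then, a tag could weaken the regulator enough to hide the effect of making more. One this small may be harmless, which swimming both mutants together will test.

1. Design three or four substitutions that break pairing in IntaRNA while preserving the ribosome binding site and protein sequence.
2. Borrow a cat-sacB cassette and amplify it with 50-base homology arms.
3. Grow cells carrying Red (usually pKD46) at 30°C with 0.2% arabinose to OD600 0.5. Wash in ice-cold 10% glycerol, electroporate 100 to 300 ng and select on chloramphenicol.
4. Repeat with a synthetic mutant fragment, recover for several hours and select on salt-free LB with 6% sucrose. Sequence chloramphenicol-sensitive colonies, then cure pKD46 at 37 to 42°C.
5. Delete the small RNA in the parents and mutants. Your mutation should have no further effect without it.
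6. Blot three independent cultures of each tagged strain for FLAG when the small RNA is expressed, normalizing to total protein.
7. Spot 2 µl of those cultures and matching untagged ones into fresh 0.25% tryptone agar, with the corresponding parent on every plate, and measure halos after six to eight hours at 30°C. Base your motility conclusion on the untagged strains.

Allow about six weeks. Restoring repression with a compensatory small RNA mutation would clinch it.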